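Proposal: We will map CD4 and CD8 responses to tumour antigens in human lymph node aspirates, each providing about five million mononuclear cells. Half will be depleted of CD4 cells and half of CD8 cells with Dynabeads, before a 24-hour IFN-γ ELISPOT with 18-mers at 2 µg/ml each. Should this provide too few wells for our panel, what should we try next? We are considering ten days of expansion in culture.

Review: Each arm of this design discards exactly the cells that the other arm measures. Any such pair of subtractions loses half the material, which is only necessary if the removed cells are unusable. Here half your CD8 cells and half your CD4 cells leave with the beads. You could blame the aspirate for the shortage, and then give up ex vivo frequencies by expanding it.

With blood, captured CD8 cells are usable as they are. Without added presenting cells, they yield about as many spots as CD4-depleted PBMCs, probably because they show peptide to each other. Captured CD4 cells seem to yield only a third of their usual count, although data are sparse.

I would therefore try one anti-CD8 separation of the entire aspirate, which should double your wells. Wash the bound cells twice and plate them, beads attached, with 3.3 µg/ml per peptide. Test the unbound fraction for CD4 responses at 0.33 µg/ml, as the higher dose may also cut those threefold. Node cells could behave differently, so use a larger specimen from a known responder to compare bound CD8 cells with a CD4-depleted preparation from equal starting numbers, and to titrate both doses.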